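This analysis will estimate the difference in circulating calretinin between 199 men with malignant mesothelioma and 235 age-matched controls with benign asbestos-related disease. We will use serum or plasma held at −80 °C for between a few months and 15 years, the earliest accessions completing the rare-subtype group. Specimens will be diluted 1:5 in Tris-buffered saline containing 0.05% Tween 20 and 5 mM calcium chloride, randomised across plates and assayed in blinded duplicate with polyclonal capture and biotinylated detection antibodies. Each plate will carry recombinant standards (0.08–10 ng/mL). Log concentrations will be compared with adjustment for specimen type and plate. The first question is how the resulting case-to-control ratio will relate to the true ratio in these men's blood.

We can think of each reading as the true concentration multiplied by a recovery factor. Any factor shared by cases and controls cancels in the ratio, so we are looking for something that treats the groups differently.

Storage is the first candidate, because the oldest specimens are disproportionately cases. If calretinin lost reactivity over the years, we would underestimate the ratio. However, it is a fairly robust soluble protein, degradation is very slow at −80 °C, and polyclonal antibodies tolerate damage to individual epitopes. The oldest accessions also only complete one subgroup. As a rough illustration, if a fifth of the cases had lost 20% of their signal, the case geometric mean would fall by only about 4%. Serious distortion would require large losses across many specimens, which is unlikely here.

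Next we consider calcium, since calretinin's conformation and antibody recognition depend on it, and plasma may contain EDTA. After a 1:5 dilution we have roughly 1 to 2 mM EDTA against 4 mM added calcium. The protein should therefore be calcium-loaded in both serum and plasma, and adjustment for specimen type handles a remaining proportional offset.

Finally, we look at the bottom of the curve. If 0.08 ng/mL is the concentration in the well, it corresponds to 0.4 ng/mL in the specimen, and some controls may fall below it. Dropping those readings or setting them to the limit would shrink the ratio. That is a matter of handling low values properly, by treating them as censored, and gives us no reason to expect different recovery between the groups.

We should expect the measured ratio to approximate the true ratio in these men's blood, with no important bias from storage. Exponentiating the adjusted log difference gives the ratio of geometric means for this mix of subtypes. Repeating the calculation without the oldest accessions is an easy check, remembering that it also changes that mix.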